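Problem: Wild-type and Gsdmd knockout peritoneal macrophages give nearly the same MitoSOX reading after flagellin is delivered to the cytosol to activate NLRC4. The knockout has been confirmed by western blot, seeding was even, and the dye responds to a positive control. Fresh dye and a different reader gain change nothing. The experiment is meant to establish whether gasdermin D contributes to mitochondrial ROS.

Possible cause: Wild-type cells have ruptured and dropped out of the signal, offsetting higher ROS in those that remain.

Remedy: Repeat with and without 5 mM glycine, which restrains lysis but leaves gasdermin D pores functioning. Include unstimulated wells for every combination. Begin an hour before flagellin delivery, and supplement every subsequent solution, including the stain, wash and imaging buffer.

Verification: Test supernatants for lactate dehydrogenase before adding dye. Compute percent release as 100 × (sample − unstimulated)/(fully lysed − unstimulated). Glycine must bring the wild type close to the knockout. If a gap persists, reduce the flagellin or the incubation time. SYTOX uptake is unsuitable because open pores admit it. Experience with this remedy is limited, so verify it for your trigger.

Interpretation: Compare blank-subtracted fold changes over the matching unstimulated wells. Higher wild-type values seen only with glycine point to a masked gasdermin D contribution. Continued equality with matched release weighs against a large one at that endpoint. Expect little benefit if lysis was already negligible or cells were lost through detachment or apoptosis.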